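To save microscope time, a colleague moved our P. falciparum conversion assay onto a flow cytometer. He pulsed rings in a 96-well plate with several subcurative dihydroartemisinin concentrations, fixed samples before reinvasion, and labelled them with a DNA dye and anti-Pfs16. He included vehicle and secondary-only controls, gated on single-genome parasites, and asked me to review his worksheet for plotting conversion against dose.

Equating Pfs16-positive events with conversion is routine, but treated rings can gain this marker within the cycle without yielding detectably more gametocytes. His controls cannot exclude that, and stalled asexual parasites can pass his DNA gate.

He should repeat the plate with sister wells given N-acetylglucosamine after washout, then calculate 100 × day-4 gametocytaemia / day-1 parasitaemia at each dose, accepting only distinctly D-shaped or elongated forms by Giemsa. The discrepancy is poorly characterised, so he should plot both readouts. Any increase needs support from morphology or an independent reporter, such as gexp02.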